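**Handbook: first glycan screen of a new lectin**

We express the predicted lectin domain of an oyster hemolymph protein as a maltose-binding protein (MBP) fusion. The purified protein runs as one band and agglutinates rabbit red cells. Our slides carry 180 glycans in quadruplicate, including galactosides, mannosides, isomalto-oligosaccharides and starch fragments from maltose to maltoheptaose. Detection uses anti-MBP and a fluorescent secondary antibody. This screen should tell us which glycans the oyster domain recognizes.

Run this screen with maltotriose present throughout, because MBP itself binds starch fragments and can also light up isomalto-oligosaccharides.

1. **Add 10 mM maltotriose to the binding buffer.** Use PBS at pH 7.4 with 0.1% BSA and any metal ions the lectin needs. Do not substitute maltose. Although 10 mM maltose is about 10,000 times its Kd, it can leave MBP on maltotriose and longer maltodextrins, a pattern easily mistaken for lectin specificity. Those printed ligands bind more tightly than maltose, and dense spots and antibody clustering probably add avidity. A competitor weakens single-site affinity by 1 + [competitor]/Kd, using its own Kd, so maltotriose (0.16 µM) competes about six times more strongly than maltose (1 µM).

2. **Preincubate the fusion in this buffer for 15 minutes, then apply it.** This fills the tag's site before it meets the slide. Precomplexing with antibodies can strengthen weak signals. If antibodies go on separately, include maltotriose with them.

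3. **Put 1 mM maltotriose in every wash.** This discourages rebinding. Wash twice with 0.01% Tween-20 in the buffer and once without detergent, then spin dry.

4. **Run MBP alone with and without maltotriose.** Match the fusion's molarity and detection so the comparison is fair. Maltodextrin spots, especially the longer chains, should appear without competitor and vanish with it. Confirm that the antibody recognizes ligand-bound MBP, since failed detection also gives blanks.

5. **If tag signals persist, raise the wash maltotriose or use less protein.** Support for this recipe is limited and qualitative, particularly for the washes, so let your control decide.

6. **Accept only glycans positive in all four spots and negative in the blocked tag control.** Blank starch spots cannot exclude α-glucan recognition, because maltotriose may inhibit the lectin too. To test that, change or remove the tag, allowing for yield losses from incomplete cleavage.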